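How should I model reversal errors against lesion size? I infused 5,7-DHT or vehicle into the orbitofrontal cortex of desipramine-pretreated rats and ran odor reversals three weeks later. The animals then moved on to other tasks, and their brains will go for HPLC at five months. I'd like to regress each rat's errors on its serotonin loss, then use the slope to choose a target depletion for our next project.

Your HPLC values will reflect the initial loss plus months of recovery, since local infusions largely spare raphe cell bodies. Orbitofrontal serotonin can be down roughly 80% at three weeks yet normal by about three months. Expect values near sham, which cannot give you that slope or justify excluding rats.

Compare errors by assigned group. To estimate depletion during reversals, prepare separate, identically infused rats and shams, and collect them at three weeks. Use about 16 × (SD/difference)² + 1 per group, entering the early deficit. This validates the procedure, though individual lesion sizes remain unknown.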